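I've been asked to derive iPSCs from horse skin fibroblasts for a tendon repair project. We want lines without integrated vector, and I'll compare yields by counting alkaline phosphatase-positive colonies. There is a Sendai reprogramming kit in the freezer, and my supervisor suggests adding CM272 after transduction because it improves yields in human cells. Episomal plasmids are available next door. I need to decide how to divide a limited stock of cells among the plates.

The detail that matters is that CM272 would follow Sendai. In human fibroblasts, that sequence gives no colonies at all, although the drug helps with episomal plasmids and about triples the yield with inducible lentivirus. My supervisor's expectation comes from those other vectors. Spreading treated cells over more plates would be no protection against a complete loss.

The failure is known in human BJ fibroblasts and primary cells, so I can't be certain that horse cells will behave alike. That is still ample reason to keep my main stock away from the combination.

If we want to pursue it, I'll split a small batch between CM272 and vehicle, with the same Sendai vector and our intended dose and timing, and count alkaline phosphatase-positive colonies near day 30. Colonies with vehicle and few or none with the drug would mean it fails here too. Plasmids followed by CM272 would be the integration-free alternative to try, with the same check.

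The main derivation will get Sendai alone.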